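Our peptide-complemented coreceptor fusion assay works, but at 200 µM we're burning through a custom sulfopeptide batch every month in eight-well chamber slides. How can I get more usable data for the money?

Shrink the volume by moving to 384-well imaging plates. At 20 to 25 µL per well instead of about 200 µL per chamber, you get eight to ten times as many wells per batch. Keep the same cell density per area, fill the outer wells with buffer to limit evaporation, and image each whole well, which should still give you hundreds of cells to score. If you prefer slides, 15-well angiogenesis slides or small silicone inserts offer good savings too.

Then titrate once at 25, 50, 100 and 200 µM. Use the lowest concentration that gives near-maximal rescue, but stay at 200 µM if the curve is still climbing, since noisier data will cost you the saving in repeats.

Add peptide as you mix the cells, after all labeling and washing, and take time courses by reimaging the same live wells. If rescue is modest, try two hours at about 27°C before warming to 37°C, which with some Envs gives more fusion from the same peptide. Keep it present throughout that hold, since slow engagement of truncated CCR5 appears to need it.

Store the peptide as small, neutral, single-use aliquots at minus 80°C, because acid and warmth strip the sulfates. Once you know your new consumption, ask for a quote on one larger synthesis, which is usually cheaper per milligram.

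If scoring becomes the bottleneck and you don't need to see individual cells, a split-luciferase readout suits the same plate format. Either way, run your positive and negative controls once in both old and new formats before switching.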